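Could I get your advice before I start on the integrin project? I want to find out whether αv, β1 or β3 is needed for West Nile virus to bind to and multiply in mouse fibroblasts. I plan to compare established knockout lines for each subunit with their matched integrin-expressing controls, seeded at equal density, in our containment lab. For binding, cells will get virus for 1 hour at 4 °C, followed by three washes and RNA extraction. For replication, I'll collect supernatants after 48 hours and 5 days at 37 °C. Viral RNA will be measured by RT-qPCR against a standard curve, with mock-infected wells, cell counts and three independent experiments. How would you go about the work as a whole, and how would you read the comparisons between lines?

Picture your fibroblast during the cold hour. Endocytosis largely stops, its integrins stay on the surface, and virus attaches without entering, which is the state you want. It may also loosen its grip, especially without β1 or αv, and then it faces three washes. Mimicking a severalfold binding defect would require losing most of the monolayer, which inspection and counts would reveal. Keep washes cold and gentle, include calcium and magnesium, and count parallel wells afterwards.

That cell has also lived for generations without its subunit and may display more of another integrin. To hide a role completely, the substitute would have to replace it almost fully. Partial compensation is more plausible, and either way, successful infection shows that the deleted subunit isn't indispensable. Surface staining will help, particularly because losing αv also removes αvβ3.

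Back at 37 °C, infection spreads, and by day 5 crowding or cell death may narrow differences.

I would go ahead, comparing each knockout with its own control, expressing binding per remaining cell, and using 48 hours as the main growth comparison against a post-wash baseline. Reduced binding and yield suggest an attachment role. Normal binding with reduced yield points to entry or a later step. If neither changes, that subunit is individually dispensable in these cells.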